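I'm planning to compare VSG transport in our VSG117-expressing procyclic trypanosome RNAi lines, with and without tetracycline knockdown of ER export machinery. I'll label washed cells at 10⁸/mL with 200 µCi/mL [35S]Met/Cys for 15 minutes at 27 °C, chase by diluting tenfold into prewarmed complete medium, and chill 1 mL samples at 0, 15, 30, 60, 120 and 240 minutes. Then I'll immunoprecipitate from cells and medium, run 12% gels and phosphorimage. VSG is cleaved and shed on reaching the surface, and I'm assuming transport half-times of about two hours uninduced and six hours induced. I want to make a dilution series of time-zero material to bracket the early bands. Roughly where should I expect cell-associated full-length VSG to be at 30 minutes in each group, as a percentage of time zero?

Simple exponential loss with half-times of two and six hours would leave 84% and 94% at 30 minutes. Those figures require the labeled pool to be complete at time zero and to start leaving immediately, and with predicted losses this small, modest departures matter.

Continued uptake of label is one candidate, since dilution leaves the isotope in the medium. At a typical specific activity of 1,000 Ci/mmol, however, the pulse contains only about 0.2 µM labeled amino acid, which complete medium will swamp. Cell division is also harmless, because equal culture volumes contain equal shares of the original label, and prompt chilling should stop transport during handling.

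The time-zero band is less secure as a maximum. Label already in intracellular pools and unfinished chains can still enter full-length VSG after the chase begins. Assuming the equivalent of one or two more minutes of incorporation, a 15 minute pulse would gain roughly 7 to 13%, comparable to the entire predicted loss. An antibody that prefers folded VSG could add to that rise, although nothing stated establishes such a preference.

Loss is also unlikely to start at its full rate. VSG must fold, leave the ER and cross the Golgi before it can be shed, and it counts as cell-associated full-length protein throughout. The half-times do not specify this lag. With an illustrative 20 minute delay, and half still remaining at two and six hours, the 30 minute values become 93% and 98% before any extra incorporation. Both effects push upward, so a series running only downward from 100% could be perfectly linear yet fail to bracket the bands. Loading more than one sample equivalent of time-zero material covers that risk cheaply.

Expect roughly 95 to 100% of time zero uninduced and 100 to 105% induced, with plausible ranges of 80 to 115% and 90 to 120%. Confidence is fairly high that both will lie near the starting signal, but low that they will be distinguishable this early. Collect extra time-zero material from each group and load 50, 75, 100, 125 and 150% equivalents.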